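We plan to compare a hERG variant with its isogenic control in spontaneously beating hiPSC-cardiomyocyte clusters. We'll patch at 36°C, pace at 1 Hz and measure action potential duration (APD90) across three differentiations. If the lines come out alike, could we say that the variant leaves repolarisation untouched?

Most people would worry about genetic background, but your isogenic control covers that. My concern is that both lines are measured through something that acts on the process under study. Such a tool can shift both groups until a real difference vanishes. In yeast, a tagged protein fragment used to trace prion aggregates can erase a mutation's effect on their size.

Your tool is the stimulus, and you could wrongly call the variant silent. Pacing can hide an APD difference, probably because stimulated beats start before the lines' voltages diverge late in diastole.

Prespecify spontaneous and paced APD90, correcting for two tests. Record 1–2 minutes before stimulating, without holding current, and average at least ten stable beats. Measure upstroke velocity and take-off potential, the voltage just before the upstroke. If the longer-APD line beats more slowly, compare clusters at overlapping cycle lengths. Keep your paced comparison near 1 Hz or below, since faster rates selectively lose long-APD clusters.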